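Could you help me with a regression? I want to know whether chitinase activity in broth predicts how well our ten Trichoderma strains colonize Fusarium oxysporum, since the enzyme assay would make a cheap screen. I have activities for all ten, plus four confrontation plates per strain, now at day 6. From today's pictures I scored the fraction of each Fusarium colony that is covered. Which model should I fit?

Change the response variable first. Trichoderma can enter Fusarium along the agar, out of sight, or pack more hyphae into equal areas, so using coverage could make a useful screen look worthless.

Collect each entire Fusarium colony today, including its overgrowth and underside. Weigh it, homogenize it and extract a known fraction. Run absolute qPCR with a standard curve and Trichoderma-specific primers for a single-copy gene. Multiply copies per reaction by the dilution factor and the elution-to-template volume ratio, then divide by the fraction extracted. Regress each strain's mean log10 total on its chitinase activity, giving ten points.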